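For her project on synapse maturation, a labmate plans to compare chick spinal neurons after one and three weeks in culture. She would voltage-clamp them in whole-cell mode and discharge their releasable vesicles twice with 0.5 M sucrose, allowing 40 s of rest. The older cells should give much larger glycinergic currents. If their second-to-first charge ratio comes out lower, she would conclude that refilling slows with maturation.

The standard charge ratio attributes any shortfall to vesicles, although a worsening electrical connection can also reduce a response. Access resistance, between pipette and cytoplasm, rises about twofold between sucrose pulses 40 s apart in mouse hippocampal cultures deficient in synaptotagmin-1, -7 or both. Chick neurons might differ, but the same rise should penalize her larger currents more and mimic slowing with age.

She should cancel pipette capacitance, hyperpolarize by 5 mV just before each pulse, and divide that step by the peak capacitive current to estimate resistance. Multiplying response current I by uncompensated resistance R then gives the voltage error. She needs to compare both the resistance changes and these errors between ages.

Where errors are appreciable beside V, the difference between holding and reversal potentials, the first remedy to try is series resistance compensation retuned before each pulse. She should also rescale traces pointwise to I/(1 − IR/V), using magnitudes, before removing the steady current and integrating. If the age difference persists, she should report it as lower relative recovery at 40 s.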